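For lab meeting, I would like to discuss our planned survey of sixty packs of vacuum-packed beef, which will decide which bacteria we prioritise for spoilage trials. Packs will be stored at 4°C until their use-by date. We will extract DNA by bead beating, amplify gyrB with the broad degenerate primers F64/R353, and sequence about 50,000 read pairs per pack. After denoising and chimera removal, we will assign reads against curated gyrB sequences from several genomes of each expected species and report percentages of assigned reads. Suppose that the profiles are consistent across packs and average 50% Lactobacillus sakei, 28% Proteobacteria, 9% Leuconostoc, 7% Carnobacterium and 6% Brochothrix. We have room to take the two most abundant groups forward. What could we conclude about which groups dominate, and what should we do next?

Can I read these percentages as shares of cells? The attraction of gyrB is that it occurs once per genome, but that helps only if the primers amplify that gene alone, and about equally across taxa. Broad degenerate primers target conserved motifs that gyrB shares with its paralogue parE. I would suspect co-amplification particularly in Firmicutes, which include every group here except the Proteobacteria.

Would the pipeline catch that? Genuine parE products would survive denoising and chimera removal. Against a gyrB-only reference, they could be misassigned, inflating some groups, or discarded, hiding a group whose parE amplifies preferentially. Reporting only assigned reads would conceal that loss. Agreement across sixty packs would not help, because the bias would repeat in each.

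Do I worry about extraction or depth? Not much, since bead beating handles Gram-positive walls, and 50,000 read pairs is ample for these proportions. Several genomes per species cover strain variation, although not missing genes or unexpected species.

Could the ranking really change? Lactobacillus sakei is a very plausible leader in chilled vacuum-packed beef. If its reads were doubled by parE, however, its 50 would become 25 against 28 for Proteobacteria. Second place is also open, since Leuconostoc would need a relative undercount of 28/9, or about threefold, which primer preference could produce. Moreover, Proteobacteria is a whole phylum, whose 28% might divide among several genera, each rarer than Leuconostoc.

What would I do, then? I would provisionally keep L. sakei and leave the second place unfilled until the existing reads, including unassigned ones, have been reassigned against both gyrB and parE, counting the genes separately at genus level. I would then check the leading contenders by taxon-specific quantitative PCR on a subset of extracts. I am fairly confident that L. sakei will remain in the top two, but unsure which group will join it.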